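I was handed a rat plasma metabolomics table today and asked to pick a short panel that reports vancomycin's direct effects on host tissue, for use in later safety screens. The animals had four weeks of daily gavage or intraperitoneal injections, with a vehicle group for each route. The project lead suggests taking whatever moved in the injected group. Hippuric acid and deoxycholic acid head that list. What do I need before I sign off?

Both candidates depend on gut bacteria. Despite mainly renal clearance, repeated intraperitoneal vancomycin can lower them much as gavage does, so my panel might report microbial disruption. Hippurate falls by either route. Rising taurine-conjugated primary bile acids would indicate gut exposure more selectively, but flat values cannot exclude it.

I'll contrast each arm with its vehicle and cluster the t-values. If injection groups with gavage and several secondary bile acids repeatedly fall, I can't label these markers host-only. Delivery through bile is unproven, so I'll request fecal drug levels and community profiles, plus kidney injury markers.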